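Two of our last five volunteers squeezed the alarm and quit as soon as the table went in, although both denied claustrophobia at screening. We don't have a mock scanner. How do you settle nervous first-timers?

I'd give them an unhurried practice trip into the real scanner, booking an extra 10 to 15 minutes. Many people don't know they're claustrophobic until the coil is on and the table moves.

After safety screening, show them that the bore is open at both ends. Let them lie down with a knee cushion, try the coil and test the alarm. Set the mirror so they can see out, and have the fan and lights on. Suggest closing their eyes while the table moves, since watching the bore slide overhead is often the trigger. Move them in slowly, talking throughout, with a hand on their shin if they'd like. Offer to bring them out once before starting, so they know they're in control.

Speak over the intercom as soon as you reach the console, put on a calm video, and announce each scan's length. If they panic, bring them straight out, sit them up, and offer one more try without pressure.

At screening, ask about lifts, tunnels and previous panic attacks, and send a video showing the head coil. Two in five could be bad luck, but ask both what bothered them, and check whether they shared an operator or setup. Tight padding or a rushed entry is easy to fix.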